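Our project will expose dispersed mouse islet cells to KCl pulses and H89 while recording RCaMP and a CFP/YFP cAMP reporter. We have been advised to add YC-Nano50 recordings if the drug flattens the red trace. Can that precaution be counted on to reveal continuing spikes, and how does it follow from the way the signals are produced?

Yes, it works in KCl-pulsed MIN6 cells, revealing spikes that RCaMP misses under H89. A trace reflects both Ca²⁺ and the sensor, so flatness calls for a different sensor. YC-Nano50 has higher affinity and another design, which helps whether spikes shrink or RCaMP is impaired. Being CFP/YFP-based, it requires reporter-free cells.

If your islet trace flattens, image both indicators in such cells, identically pulsed with and without H89. Given responsive controls and unsaturated YC-Nano50, report silence as no detectable spikes. Report reversible, pulse-locked YC-Nano50 rises exceeding buffer-only responses as persisting spikes.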